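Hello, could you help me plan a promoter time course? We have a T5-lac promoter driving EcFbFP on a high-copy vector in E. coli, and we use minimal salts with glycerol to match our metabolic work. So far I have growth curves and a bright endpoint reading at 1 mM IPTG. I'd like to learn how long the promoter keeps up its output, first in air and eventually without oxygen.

The standard plan would be to follow fluorescence/OD and treat any downturn as the promoter fading. With your construct and medium, however, EcFbFP could produce that downturn by itself. It suffers some degradation, and rapid synthesis might exhaust the available flavin, although that part is uncertain. I suggest this instead.

1. Replace EcFbFP with iLOV, and make a YFP twin in the same vector and strain. This pairing is the essential step.
2. Grow both in air on your glycerol medium, spanning 0.01 to 10 mM IPTG.
3. Include nonexpressing cells and deduct their fluorescence/OD, since iLOV is dim.
4. Compare the slopes of the log-transformed corrected ratios while growth is exponential. Accept a promoter decline only when YFP shows one too.
5. If they disagree, run a Western with equal biomass from three exponential-phase samples. Diminishing protein suggests breakdown or less synthesis, whereas constant protein with dimming signal suggests missing flavin. Move to conditions where the reporters agree.
6. Without oxygen, verify iLOV against transcript levels. It will glow, but its accuracy there is not established.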